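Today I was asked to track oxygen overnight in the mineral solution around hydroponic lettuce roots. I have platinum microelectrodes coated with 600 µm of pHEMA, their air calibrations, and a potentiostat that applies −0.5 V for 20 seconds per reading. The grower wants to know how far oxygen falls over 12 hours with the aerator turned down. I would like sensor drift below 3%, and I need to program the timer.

I should read once an hour and keep each electrode under about 30 pulses for the night. With this coating, frequent pulsing can make the current magnitude grow even when oxygen has ample time to return between readings. Two-minute logging could add around a third by morning, hiding much of the decline the grower cares about.

My shortest acceptable interval is the gain per pulse times the duration, divided by the drift I can accept. That is 0.1% × 720 minutes / 3%, or 24 minutes. The gel needs nearly 40 minutes to register most of a change, so hourly points cost me little.

Since 0.1% is only a starting guess, I'll spend one night running three sensors hourly and three every 24 minutes in air-saturated, protein-free solution at fixed temperature. Dividing each percentage gain by its pulse count gives me my own figure.

I'll also take air readings before and after the lettuce run. A higher final value would suggest pulsing drift, and a lower one fouling, though the two can cancel.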